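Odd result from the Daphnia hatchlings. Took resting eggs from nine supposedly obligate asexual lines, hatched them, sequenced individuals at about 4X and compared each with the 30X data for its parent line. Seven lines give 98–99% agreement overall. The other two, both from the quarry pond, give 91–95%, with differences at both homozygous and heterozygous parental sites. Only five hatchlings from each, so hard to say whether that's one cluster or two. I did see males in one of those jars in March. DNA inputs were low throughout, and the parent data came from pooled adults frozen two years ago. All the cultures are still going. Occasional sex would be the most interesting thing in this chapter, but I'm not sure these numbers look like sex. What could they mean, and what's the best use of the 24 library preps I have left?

My best bet is a mismatch with the parent pools, or a library artefact. Selfing or mating within a clone makes about half the heterozygous sites homozygous but leaves homozygous sites unchanged. Males prove little, since many obligate asexual lines produce them.

Before using any preps, check these against your existing reads:

1. Mixed, replaced or mislabelled cultures would give hatchlings sharing the same differences. Compare them pairwise and against all nine parents, and check whether pool allele fractions depart from 50% at heterozygous sites.

2. Poor libraries cause scattered allele dropout that tracks duplication rate, while contamination adds foreign alleles. Deduplicate, match depths and compare using genotype likelihoods.

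3. Sex would give each hatchling a different genotype, with long homozygous tracts after selfing, or new alleles segregating among siblings after outcrossing. Outcrossing requires a second clone in the jar.

I'd spend twelve preps per quarry line. Use two on the original parent DNA, if any remains, at the hatchlings' input and 4X. Background error may differ between genotypes, though that's uncertain in Daphnia, so the other lines could be the wrong benchmark. If the parent scores 91 to 95% against itself, your numbers are no evidence of sex.

Sequence the other ten at 15 to 20X: four on individual current adults, and six on two isolated mothers with two resting egg hatchlings each. Expand each animal clonally first to get plenty of DNA. Run the replicates and adults first, since finding the hatchlings' genotypes among the adults would largely settle it.

Meanwhile, see whether females kept without males deposit viable eggs in their ephippia. That supports asexuality, whereas consistently empty ephippia suggest that the line needs sex.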